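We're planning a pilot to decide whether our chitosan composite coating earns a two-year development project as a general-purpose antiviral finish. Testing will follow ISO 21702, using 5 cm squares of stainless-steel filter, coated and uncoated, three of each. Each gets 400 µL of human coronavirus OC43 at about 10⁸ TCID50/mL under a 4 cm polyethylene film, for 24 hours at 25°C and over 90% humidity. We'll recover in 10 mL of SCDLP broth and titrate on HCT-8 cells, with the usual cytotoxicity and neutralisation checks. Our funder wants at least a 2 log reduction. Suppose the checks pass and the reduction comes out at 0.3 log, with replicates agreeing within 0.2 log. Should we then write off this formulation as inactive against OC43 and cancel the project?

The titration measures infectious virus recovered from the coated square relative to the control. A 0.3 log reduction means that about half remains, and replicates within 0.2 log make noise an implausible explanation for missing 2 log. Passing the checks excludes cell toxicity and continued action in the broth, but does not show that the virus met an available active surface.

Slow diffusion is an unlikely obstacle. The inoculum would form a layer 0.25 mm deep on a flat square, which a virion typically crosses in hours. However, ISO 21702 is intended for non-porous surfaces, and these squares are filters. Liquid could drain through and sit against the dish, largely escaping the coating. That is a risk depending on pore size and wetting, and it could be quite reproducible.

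The filter also enters the result in another way, because it is the material on which the coating is to be judged. The project concerns a general-purpose finish, yet the experiment asks only whether that finish improves on this particular metal. If the metal removes virus itself, coating it may merely replace one active surface with another. Half would then remain relative to a control that had already lost nearly everything.

Nothing in the protocol says whether steel behaves that way, and ordinarily it would be taken as inert. Only experiment has suggested otherwise, and the data are still sparse. Some bare stainless-steel filter lowers recoverable OC43 by four logs or more during a day of wet contact, while the loss on plastic is about one log or less. This depends on the virus and exposure, so it needs checking for these squares.

The project should therefore not be cancelled on a 0.3 log result. The pilot should include three coated and three uncoated squares of flat, inert plastic, with the same inoculum and 24 hour exposure. Flat squares also remove the drainage problem. Comparing bare plastic with bare filter will reveal any loss due to the filter, while comparing coated with bare plastic will measure the finish itself. The funder's 2 log criterion should be applied to that second comparison.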